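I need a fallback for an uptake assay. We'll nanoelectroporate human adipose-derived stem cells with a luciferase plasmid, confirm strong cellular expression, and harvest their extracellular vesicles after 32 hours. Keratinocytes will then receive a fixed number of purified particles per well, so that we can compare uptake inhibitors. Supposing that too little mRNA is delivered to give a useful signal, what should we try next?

Poor transfection is the usual suspect, but your expression check will deal with that. I'd look at the long wait after a one-off trigger, because a response can crest and ebb before anyone samples it. Manganese injected into mouse cortex can light up distant regions on MRI within hours and be fading by the next day, probably as clearance outruns supply.

Export can be unexpectedly prompt too. Your harvest mixes early, cargo-rich vesicles with later, poor ones, so a fixed particle dose carries less message and a workable assay could look hopeless.

In these cells, vesicle mRNA peaks around 8 hours and falls fast despite continued expression, while particle release peaks around 12. So try a shorter collection. Measure copies and particles in successive 4-hour fractions from poration, and cut off where the copies dwindle. Start from 0–16 hours and, since you dose by particle number, test stopping at 8–12.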